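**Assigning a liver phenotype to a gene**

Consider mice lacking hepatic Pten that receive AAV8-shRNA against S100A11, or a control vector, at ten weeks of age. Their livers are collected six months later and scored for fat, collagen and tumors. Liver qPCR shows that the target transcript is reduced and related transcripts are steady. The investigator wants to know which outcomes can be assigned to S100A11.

A protein can decline while its mRNA holds steady. S100A10 can do so during sustained hepatic S100A11 knockdown, escaping both qPCR and short culture experiments. Because its loss lessens fibrosis and favors tumors in fatty liver, it may exaggerate antifibrotic benefit and conceal tumor protection.

Findings vary between laboratories, so test whether this applies to your animals. Blot both proteins in treated and control livers using paralog-specific antibodies. If S100A10 falls, attribute outcomes to the treatment and add an S100A10-only knockdown group to establish whether steatosis rises or falls, since that direction remains contested.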